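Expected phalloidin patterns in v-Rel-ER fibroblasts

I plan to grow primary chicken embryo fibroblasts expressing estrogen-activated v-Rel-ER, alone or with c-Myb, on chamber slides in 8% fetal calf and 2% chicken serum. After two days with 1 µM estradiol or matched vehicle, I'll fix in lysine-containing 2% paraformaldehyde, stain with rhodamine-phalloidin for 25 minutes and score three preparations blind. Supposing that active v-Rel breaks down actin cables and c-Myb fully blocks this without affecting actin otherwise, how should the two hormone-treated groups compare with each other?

The signal begins as filamentous actin in living cells. Estradiol could influence that actin independently of Rel, but both groups receive the same dose, so any such effect is shared. To erase the contrast, the hormone would have to dismantle cables almost completely by itself, or protect them against Rel. Neither is likely in fibroblasts at 1 µM. Cells lacking the fusion, treated with hormone, would reveal any smaller contribution.

Next, the cells must stay on the slide. Rounded, Rel-transformed cells adhere less well, so washing could remove the most affected ones and narrow the difference. Nearly all responders would have to detach to abolish it, which is unlikely with gentle handling and would be evident from cell density.

Paraformaldehyde with lysine then preserves the filaments and their phalloidin-binding sites. With the usual brief permeabilisation, 25 minutes is adequate for staining. Actin released from cables either becomes monomer, which does not stain, or enters cortical networks and ruffles, which do. Cable organisation is therefore a better score than total brightness.

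Under the stated supposition, the two hormone-treated groups should differ clearly. Cells with v-Rel-ER alone should have few or thin cables and more diffuse or peripheral staining. Cells also expressing c-Myb should retain prominent stress fibres and resemble their vehicle controls.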